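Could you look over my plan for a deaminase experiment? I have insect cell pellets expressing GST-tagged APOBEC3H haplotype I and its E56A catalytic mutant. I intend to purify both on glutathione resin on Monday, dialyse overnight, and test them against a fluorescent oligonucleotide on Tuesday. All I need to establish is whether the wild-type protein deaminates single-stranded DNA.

Move the assay to Monday and leave the protein on the resin. This fusion can lose all detectable activity when eluted, so a blank on Tuesday would not answer your question. Bound enzyme also fades at 4°C. Start with these conditions:

1. Wash the resin in cold PBS with 250 mM NaCl, first with 1% Triton X-100, then without.
2. Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Immediately mix 18 µL with 2 µL of 1 µM oligonucleotide whose only cytosine follows a thymine. Keep the beads suspended for two hours at 37°C.
4. Treat the supernatant with uracil DNA glycosylase, then alkali, and run a denaturing gel.
5. Subtract background and calculate product/(product + remaining substrate).

E56A beads and reactions without glycosylase should give no product. The elution loss is unexplained and has not been quantified, so if you want to check it, compare equal amounts of bound and eluted protein from one batch.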